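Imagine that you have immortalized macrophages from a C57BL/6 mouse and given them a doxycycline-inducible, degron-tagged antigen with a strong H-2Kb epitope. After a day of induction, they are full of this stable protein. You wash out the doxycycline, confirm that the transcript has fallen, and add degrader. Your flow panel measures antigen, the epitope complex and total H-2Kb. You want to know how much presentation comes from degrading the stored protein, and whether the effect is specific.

First, give the job of negative control to H-2Db and to antigen-free cells, and treat total H-2Kb as an outcome. Most of us would instinctively demand that H-2Kb stay level, reasoning that one peptide is nothing among thousands. But you are releasing a day's accumulation at once, into a pathway where class I molecules may be waiting for peptide. Those molecules can now reach the surface and increase the total.

Give vehicle or degrader to expressing, parental and untagged-antigen cells, and use allotype-specific antibodies. Collect samples from half an hour to a day, because the peak may come around two hours. You are looking for H-2Kb to climb only where antigen is degraded, while H-2Db holds steady. If parental cells also respond, the drug is doing something independent of antigen.

Now subtract stained antigen-free background from the complex signal and compute 100 × (1 − untreated/treated). That is your degrader-dependent percentage. Dividing by H-2Kb first would erase some of it. No general size is established for the total's rise, so measure it and show it separately.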